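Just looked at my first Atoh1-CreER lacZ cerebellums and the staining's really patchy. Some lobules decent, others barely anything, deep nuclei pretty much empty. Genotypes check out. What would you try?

I'd look first at tamoxifen timing, because this could be a perfectly good fate map of a narrow window. Atoh1 progenitors produce the glutamatergic deep nuclear neurons at roughly E10.5 to E12.5, then granule cell precursors. Early granule lineage pulses favor anterior lobules, with posterior ones filling in later. A pulse around E13.5 can therefore give uneven lobules and empty nuclei, and postnatal dosing should miss the nuclei altogether.

Compare matched sagittal sections from several animals. If the same lobules are weak each time, timing is likeliest. Scattered labeling that varies between animals suggests inefficient recombination. Blue surfaces with pale buried folds and a white center suggest poor penetration, which becomes my first choice if you stained whole cerebellums or thick slabs. Restaining a thin section cut through the pale region tests that overnight.

For deep nuclei, pulse at E10.5 or E11.5, starting around 50 to 75 mg/kg by gavage to the dam. Progesterone at half the tamoxifen dose can help preserve pregnancies, but have foster mothers ready because delivery often fails. For broad granule cell labeling, try about 50 mg/kg in pups on two or three days between P1 and P5. Make sure the tamoxifen is fully dissolved, and watch for oil leaking from injection sites. Repeat doses improve sparse labeling at the cost of a wider time window.

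Overfixation can also kill beta-gal activity. Perfuse with cold 4% paraformaldehyde, limit postfixation to about an hour, cryoprotect and cut at 20 to 40 µm. Stain overnight at 37°C in fresh 1 mg/ml X-gal solution at pH 7.4, alongside known positive and reporter-negative sections.

If it's still patchy, try an anti-beta-gal antibody on adjacent sections, since signal there would implicate the histochemistry. If both are sparse despite suitable timing, switch to Ai14, which recombines more readily, and include a no-tamoxifen control for leak.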